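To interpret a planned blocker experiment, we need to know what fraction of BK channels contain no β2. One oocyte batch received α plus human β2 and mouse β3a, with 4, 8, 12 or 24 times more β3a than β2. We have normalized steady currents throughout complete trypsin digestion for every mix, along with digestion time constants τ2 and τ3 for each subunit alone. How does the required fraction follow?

Incorporation reflects injected amount Q times competitive success. Because β2 has an advantage s, roughly fourfold or more, injected fractions understate its share, p = sQ2/(sQ2 + Q3).

Inactivation domains survive digestion with probabilities a = exp(−t/τ2) and b = exp(−t/τ3). Sustained current requires losing all four, giving [1 − pa − (1 − p)b]^4 for independent mixing and p(1 − a)^4 + (1 − p)(1 − b)^4 for segregation.

Fit each expression across all ratios with one shared s, and compare residuals. The β2-free fraction is then (1 − p)^4 under mixing or 1 − p under segregation.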